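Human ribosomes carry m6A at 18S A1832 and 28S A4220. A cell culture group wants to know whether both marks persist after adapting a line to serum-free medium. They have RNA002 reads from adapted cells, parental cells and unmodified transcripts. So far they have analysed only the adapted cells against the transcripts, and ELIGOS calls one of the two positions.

These two marks sit in different sequence contexts. Pore current reflects several bases together, and calls require excess basecalling errors, so one m6A can be visible while another stays silent. Thus E. coli normally shows m6A2030 but not m6A1618. It follows that a blank suggests loss only where that same site is detectable when modified.

Results vary between labs and may not transfer between species, so check the parental reads identically. If they also lack the call, report it as undetermined. If they show it and coverage is good, report a candidate reduction.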